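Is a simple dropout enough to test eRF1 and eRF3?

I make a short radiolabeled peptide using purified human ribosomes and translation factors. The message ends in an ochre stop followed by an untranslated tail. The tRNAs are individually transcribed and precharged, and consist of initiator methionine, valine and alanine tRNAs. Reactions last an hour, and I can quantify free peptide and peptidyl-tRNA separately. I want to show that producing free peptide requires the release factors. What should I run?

Most people would first omit both factors and look for a fall in free peptide, and that is the right experiment here.

The time to distrust a dropout is when an enzyme reporter is translated for hours with a broad tRNA pool. A nearly matching tRNA can apparently read the stop codon, and the elongated enzyme may give almost normal activity. One then looks for larger, RNase-resistant products. But you supply just three tRNAs, and none is a near match for an ochre stop. Your ribosomes should wait there with the peptide attached.

I would do it like this:

1. Make one master mix without release factors. Give one portion eRF1 and eRF3, and give another the same volume of their storage buffer.

2. Set up a reaction without message to establish background, and one without an elongation factor to confirm that the signal requires synthesis.

3. Collect several time points through the hour. Keep handling consistent and avoid alkaline conditions, which cleave peptide from tRNA and imitate release.

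4. Quantify both forms of the peptide, making sure that unused labeled methionine and its charged tRNA are excluded. After background subtraction, divide free peptide by free peptide plus peptidyl-tRNA. Report the total too, since termination may permit further rounds of synthesis.

5. Repeat with independently assembled reactions and show the individual values.

If peptide stays mostly on tRNA without the factors and becomes free with them, conclude that release depends on them. If the dropout gives substantial free peptide, investigate hydrolysis during handling and blot your ribosomes for carried-over factors.

Should you ever switch to total tRNA, check product lengths at that point. The evidence for readthrough is mixed between systems, so you would need to test your own.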